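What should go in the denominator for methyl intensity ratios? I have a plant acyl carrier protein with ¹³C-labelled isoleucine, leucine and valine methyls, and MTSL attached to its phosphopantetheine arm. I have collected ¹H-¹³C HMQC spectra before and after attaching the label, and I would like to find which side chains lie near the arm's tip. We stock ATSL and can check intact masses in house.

Use the spectrum of that same MTSL sample after ascorbate reduction. The denominator must represent the same conformations without the unpaired electron. Your holo spectrum lacks the cargo altogether, and ATSL changes it enough that a swinging arm may settle into two long-lived states. Nearby nuclei can then give two peaks each, and intact mass will reveal nothing because conformers weigh the same. With similar populations, picking one peak makes the ratio about twice as large as it should be, so you overestimate the distance.

Collect any remaining paramagnetic data, including relaxation rates, before touching the sample. Pipette in a fivefold excess of ascorbic acid from a 200 mM stock and hold it at 25 °C for two hours. Do not substitute DTT or TCEP, which cleave the linkage. Check the pH, wait until the restored peaks are steady, and repeat the HMQC with identical settings. Your ratio is I(paramagnetic)/I(reduced).

The evidence for ATSL splitting comes from amides in one protein, although the reasoning applies to methyls too. Overlay your reference on holo, and discard it if peaks have doubled.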